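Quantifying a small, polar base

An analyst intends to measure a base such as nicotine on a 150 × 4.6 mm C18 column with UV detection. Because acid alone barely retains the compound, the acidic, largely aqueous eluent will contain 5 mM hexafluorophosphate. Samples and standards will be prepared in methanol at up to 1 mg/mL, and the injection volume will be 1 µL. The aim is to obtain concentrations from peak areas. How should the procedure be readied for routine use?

Settle the sample solvent before calibrating. A microliter is less than 0.1% of this column's void volume, so it is tempting to ignore what the sample is dissolved in. Nevertheless, at 5 mM hexafluorophosphate, 1 µL of 1 mg/mL nicotine in methanol produces distorted peaks that differ from one run to the next.

The reason is unresolved. Low salt may stabilize different conformers of nicotine, or the sample, helped by its strong, salt-free solvent, may overload the limited counterion.

For nicotine, any one of three changes prevents the trouble.

- Prepare samples and standards in mobile phase. Peaks then stay reproducible at 5 mM even with larger injections, although the maximum volume is unknown.
- Put 20 mM ammonium hexafluorophosphate in the aqueous component, with 0.1% formic acid throughout and 5% acetonitrile, at 25 °C. The methanolic injection then gives a good peak with a retention factor near 6. Extra salt lengthens retention, which more organic solvent or a warmer column will shorten. Do not substitute 20 mM tetrafluoroborate, which gives weak retention and fronting.
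- Inject 0.5 µL, accepting half as much analyte on the column.

It is not known whether other bases, other dilute chaotropic anions or other column brands share the instability, so test the actual procedure.

1. Inject the most concentrated standard repeatedly, in the intended solvent and volume.
2. Overlay the traces and compare both shapes and areas.
3. Do the same with an equal load dissolved in mobile phase.

When both series are well shaped and steady, keep the procedure. When neither is, the solvent is not the entire explanation, though more salt or a smaller injection remains the first thing to try. When only the mobile-phase series passes, adopt that diluent or, if methanol must stay, raise the salt or inject less. Repeat the comparison after any change, and calibrate under the conditions that pass.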